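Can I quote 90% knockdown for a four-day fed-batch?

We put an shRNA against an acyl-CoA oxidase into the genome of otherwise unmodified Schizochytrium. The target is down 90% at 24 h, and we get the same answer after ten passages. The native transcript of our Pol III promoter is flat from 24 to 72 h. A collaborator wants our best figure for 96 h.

The usual reasoning is that stable integration plus a flat promoter means constant knockdown, but it overlooks the weakening of silencing as Schizochytrium cultures age. Your passage check only shows that one 24 h culture behaves like another. The decline may arise because this host has no RNA-dependent RNA polymerase (RdRP) to reinforce the signal.

I would quote “approximately 70–75%, extrapolated from 24 h.” Introducing an RdRP gives back about 20% at 96 h, which is a rough guide to what goes missing without one. Taking that as points gives 90 − 20 = 70%, and taking it proportionally gives 90/1.2 = 75%.

The amount is much less certain than the downward trend, so have your collaborator try values from 55% to 85%. If that spread matters, assay three independent transformants at 24, 60 and 96 h. Knockdown is one minus the ratio of normalised target mRNA to that of the same-age parent. Should you need 90% throughout, test whether adding RdRP to this construct sustains it over a complete fed-batch.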